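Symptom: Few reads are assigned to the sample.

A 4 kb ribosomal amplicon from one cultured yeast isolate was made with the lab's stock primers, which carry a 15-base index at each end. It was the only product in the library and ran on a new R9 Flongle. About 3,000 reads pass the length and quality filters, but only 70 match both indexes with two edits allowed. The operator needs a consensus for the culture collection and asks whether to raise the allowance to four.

Raise the allowance, or simply use every filtered read that spans the amplicon.

Generous matching causes trouble when several specimens share a run. Noisy tags are then mistaken for one another, reads enter the wrong bins, and consensus error can climb roughly tenfold even with well-separated indexes. A pooled run calls for two edits and more sequencing if depth falls short. This library held one product from one isolate, and the flow cell was new, so there is no other specimen whose reads could be let in. The strict setting is only costing you depth.

Proceed as usual:

1. Collect the full-length reads and trim the adapters, indexes and primers.
2. Cluster the reads or search them against reference sequences. A contaminated culture or PCR can contribute a second organism at any index setting.
3. Build a draft from the yeast reads and polish it, using several hundred or more.
4. Repeat with a few random subsets to confirm that the sequence is stable at that depth.

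There is no need for another run.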